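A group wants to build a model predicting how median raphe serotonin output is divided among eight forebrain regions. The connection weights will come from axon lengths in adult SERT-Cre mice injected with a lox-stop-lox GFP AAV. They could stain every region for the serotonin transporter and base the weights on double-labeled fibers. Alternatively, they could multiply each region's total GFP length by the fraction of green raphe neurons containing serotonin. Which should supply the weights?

They should use the double-labeled fibers, for a reason that follows from how GFP reaches a target.

Cre switches on the reporter in serotonin neurons, but the vector can also express without Cre. The labeled length in region i is therefore G(i) = S(i) + X(i), where S comes from serotonin neurons and X from any others. The model needs the weights:

w(i) = S(i) / ΣS

Multiplying every G by a cell-body fraction p gives pG(i) / ΣpG, which equals G(i) / ΣG. The correction cancels completely. Any region rich in other labeled axons keeps its inflated weight and lowers all the rest.

A figure borrowed from the tract would cancel too. About three weeks after small raphe injections of CAG-driven lox-stop-lox vectors, roughly 1–10% of GFP axons in the medial forebrain bundle lack serotonergic staining, probably partly through leak, although some may be weakly stained serotonin axons. Individual fields need not share that range. S must be estimated region by region, as follows.

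1. Incubate sections from all eight regions with chicken anti-GFP (1:1,000) and goat antibody to the serotonin transporter (1:5,000) for 48 hours at 4°C, then apply fluorescent secondaries.
2. Sample each region systematically with confocal stacks, using a 63×/1.4 objective at one Airy unit.
3. Verify that nearby serotonin axons stain at the depth being scored, so that poor penetration does not shrink a weight.
4. Accept a GFP fiber only where the transporter follows it through successive planes.
5. Scale the accepted length by the fraction of the region sampled to obtain its confirmed total, C(i). Report GFP-only length separately as unconfirmed.

The group should give the model a serotonergic connection only where the GFP axons are confirmed, and set its weight to C(i) / ΣC.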